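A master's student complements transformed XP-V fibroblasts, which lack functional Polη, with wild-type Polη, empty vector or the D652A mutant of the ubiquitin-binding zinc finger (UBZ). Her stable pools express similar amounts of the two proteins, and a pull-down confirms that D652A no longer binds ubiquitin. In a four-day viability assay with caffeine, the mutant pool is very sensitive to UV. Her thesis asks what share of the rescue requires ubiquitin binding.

**Question 1. Can her three pools supply that share?**

They cannot do so reliably, because a mutated UBZ can be worse than an absent one. Point mutants can accumulate poorly on chromatin, whereas a nuclear-targeted truncation without the domain gets there and rescues considerably. Neither has a working UBZ, so lost binding cannot explain the difference. Her expression blot and pull-down would miss this.

**Question 2. What should she build and measure?**

The essential addition is Polη 1–511, with a C-terminal nuclear localization signal replacing the native one. This also loses the PCNA-binding box PIP2, so she needs a full-length PIP2 mutant, which should rescue about normally.

Redundancy among binding motifs could hide a real UBZ role. She should therefore make a full-length PIP1/PIP2/PIP3 mutant and a truncation mutated in PIP1 and PIP3, changing the conserved hydrophobic residues to alanine.

Using stable pools with comparable expression, she should fractionate every line with and without UV. She extracts soluble proteins with mild detergent, digests the pellet with micrococcal nuclease to release chromatin proteins, and immunoblots whole-cell, soluble, chromatin and insoluble samples. She then runs survival curves and reads off D37, the dose leaving 37% survival.

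**Question 3. How does she reach an answer?**

She calculates each construct's fraction of rescue lost from the D37 values as (wild type − construct)/(wild type − vector). If D652A is depleted from chromatin and loses more than the truncation, her estimate is the truncation's fraction minus the PIP2 mutant's. She should expect a partial contribution. Poorer rescue by the PIP-mutated truncation than by the triple mutant supports a UBZ role. If D652A and the truncation instead agree and reach chromatin normally, attributing the defect to ubiquitin binding is safer.

Her thesis should acknowledge that the truncation also removes RAD18-binding, REV1-binding and regulatory sites, and that the cause of the point mutants' extra defect is unproven.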